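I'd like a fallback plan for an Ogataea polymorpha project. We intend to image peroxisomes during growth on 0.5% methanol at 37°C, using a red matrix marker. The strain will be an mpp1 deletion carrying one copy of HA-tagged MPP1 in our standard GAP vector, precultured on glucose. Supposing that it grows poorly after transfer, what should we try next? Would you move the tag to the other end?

Before moving it, consider that you are asking an everyday promoter to cover for one that answers to a change of food. Such substitutes are usually called strong because of their output before the change. Afterwards, the original may far outstrip them, leaving the engineered cell short.

Mpp1 is induced by methanol and switches on the enzymes for using it. If GAP supplies too little, growth will suffer wherever the tag sits, and you could wrongly decide that neither end tolerates tagging.

For your species this is a suspicion, but in its relatives one GAP-driven activator copy is inadequate. Target expression weakens, Komagataella phaffii grows slowly on methanol, and Candida boidinii doesn't grow. Two copies rescue K. phaffii growth without restoring its response to methanol concentration.

I would next put the same tagged gene under the native promoter, alongside strains with one, two and three verified GAP-driven copies. Measure MPP1, alcohol oxidase and DAS transcripts before transfer and hourly for four hours, normalized to ACT1. Follow growth for several days, testing supernatants for formaldehyde with Nash reagent. If supply is the trouble, the native construct should grow well and added GAP copies should help. Image with the native construct, or with the lowest GAP dosage that matches its growth and formaldehyde clearance.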